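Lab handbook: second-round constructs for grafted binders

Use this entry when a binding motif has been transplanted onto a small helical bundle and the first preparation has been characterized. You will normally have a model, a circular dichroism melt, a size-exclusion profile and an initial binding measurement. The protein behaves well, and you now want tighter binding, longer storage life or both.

1. Measure the natural protein with the graft's missing contacts mutated. This sets a fair goal, and parents already there have less to gain.
2. Find interhelical disulfide sites everywhere in the bundle (Cβ separation about 3.5–4.5 Å, χ3 near ±90°). Spare contact and motif-shaping residues, which binding requires.
3. **Always include a scaffold-only pair linking the far ends of the motif-bearing helices.** It can improve affinity over tenfold and outdo closer pairs, even in parents melting around 70°C, probably by realigning stiff helices. Evidence is limited, so also try a junction pair and a pair from the motif to the remaining helix.
4. Assay every variant beside its parent, because even storage modifications can change affinity. Scout 5 nM to 50 µM, then run twofold dilutions around each KD, allowing for slower release.
5. Exclude disulfide-linked dimers, which can mimic tighter binding. Select on KD and off-rate, because melting does not verify geometry. Compare with the goal and seek a complex structure.
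6. Test vaccine candidates separately for immunogenicity, since accurate mimicry does not guarantee useful antibodies.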